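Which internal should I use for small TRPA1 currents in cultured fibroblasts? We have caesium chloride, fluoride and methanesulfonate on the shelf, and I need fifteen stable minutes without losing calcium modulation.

Use caesium methanesulfonate with light calcium buffering. It suppresses potassium currents and helps you distinguish TRPA1 from the chloride currents common in fibroblasts.

I would start with 130 mM caesium methanesulfonate, 10 mM CsCl, 10 mM HEPES, 4 mM MgATP, 1 mM MgCl2, 0.3 mM NaGTP, 1 mM EGTA and 0.3 mM CaCl2. Adjust to pH 7.2 with CsOH and about 10 mOsm below the bath. Free calcium should be roughly 50–100 nM, while incoming calcium can still modulate the channel. The magnesium and ATP restrain TRPM7, which could otherwise swamp a small response. Add nucleotides on the day or freeze aliquots, and correct for a junction potential of around 10 mV.

The alternatives suit different needs:

- Caesium chloride is fine if chloride background proves negligible, and it has a smaller junction potential. However, chloride currents will then reverse near 0 mV, like TRPA1.
- Caesium fluoride often improves seals, but it precipitates calcium and disturbs G protein and phosphatase signalling, so avoid it here.
- For a defined internal calcium concentration, use 5–10 mM BAPTA with calculated calcium additions. This blunts modulation by calcium entry.
- If responses wash out, try perforated patch with about 200 µg/mL amphotericin B in the methanesulfonate internal, allowing 10–20 minutes for access.

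Your main obstacle over fifteen minutes will probably be desensitisation, because calcium entry first potentiates TRPA1 and then inactivates it. Keep agonist applications brief and submaximal, and lower bath calcium from 2 to 0.5 mM if responses fade too quickly. For repeated applications, a reversible agonist such as carvacrol is easier than AITC, which acts covalently.

Holding at 0 mV limits calcium entry between ramps, which you can run from −80 to +80 mV every five seconds. Record a few agonist-only time controls, and finish with agonist plus 1–10 µM A-967079 so you can measure TRPA1 as the blocker-sensitive current.

Also watch a few cells without agonist. In some cell types, dialysis turns on swelling-activated chloride current even in a slightly hypertonic bath, and large substitute anions still carry some of it. If outward current creeps up, use perforated patch or try 10–20 µM DCPIB, checking that it leaves your response unchanged. Avoid the chloride channel blocker NPPB here, because it activates TRPA1.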